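How can a faulty plant grow a healthy-looking root? Arabidopsis with a mild shortage of the growth hormone auxin can manage it on horizontal plates under constant lighting. Stand the plates upright for three dark days and four light ones, and the roots lose direction and decay at the tips.

Nobody knows why that schedule works, but it shows that a shortfall can stay invisible until the test conditions make it matter.

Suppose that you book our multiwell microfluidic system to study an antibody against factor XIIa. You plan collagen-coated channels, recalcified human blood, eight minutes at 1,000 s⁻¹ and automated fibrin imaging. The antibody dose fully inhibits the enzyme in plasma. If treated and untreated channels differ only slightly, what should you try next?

You will have sampled just one undemanding environment, and such environments tend to conceal what a system relies on. Your collagen channel is like the horizontal plate, and your antibody like the hormone shortage. If control channels hardly clot, more antibody cannot widen the gap, and you may wrongly write it off.

The plant cannot tell us which condition to change. That comes from conventional flow chambers, where factor XIIa inhibition can take away more fibrin when tissue factor (TF) is immobilised on the collagen. Experience differs among labs, so verify it on our plates.

We recommend making collagen/TF channels your main assay, with plain collagen alongside. Titrate around a 500 pM TF coating until control fibrin accumulates chiefly in the last four minutes. Inactivated factor VIIa (1 µM), which blocks TF, should suppress it. Corn trypsin inhibitor (40 µg/mL at collection), which blocks factor XIIa, should also reduce it. If it doesn't, adjust TF before judging your antibody.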